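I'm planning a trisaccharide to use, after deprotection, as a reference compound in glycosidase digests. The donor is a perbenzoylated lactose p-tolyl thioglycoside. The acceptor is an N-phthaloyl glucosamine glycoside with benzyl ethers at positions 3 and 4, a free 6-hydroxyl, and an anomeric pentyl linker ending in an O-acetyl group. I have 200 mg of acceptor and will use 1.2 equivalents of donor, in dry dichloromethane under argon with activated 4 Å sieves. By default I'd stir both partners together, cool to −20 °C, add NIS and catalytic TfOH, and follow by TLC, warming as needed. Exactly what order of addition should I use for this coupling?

The order of addition matters if the promoter can consume the acceptor, or if the activated donor has somewhere better to go than the intended hydroxyl. Preactivation is chiefly useful when both partners carry activatable anomeric groups. Here the acceptor is an O-glycoside with a saturated pentyl linker, so it offers neither a sulfur nor an alkene to iodonium. Its benzyl ethers and phthalimide normally tolerate NIS and catalytic TfOH in the cold.

The linker acetate could conceivably be cleaved or transferred, exposing a second primary alcohol or capping the 6-position. However, it is remote from that position, the medium is dry, and the acid is catalytic. A free primary hydroxyl is also a much better nucleophile than an ester carbonyl. Premixing keeps that hydroxyl available as soon as the donor ionises, whereas preactivation would leave only 1.2 equivalents of donor exposed to succinimide and trace water.

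The donor's 2-O-benzoate should direct formation of the β linkage needed for a defined digest standard. It can also give an orthoester, but benzoates are less troublesome than acetates, and TfOH with warming generally rearranges that intermediate to the glycoside. Slow activation of the disarmed donor is likewise covered by the planned warming. Neither concern favours inverse addition, which mainly protects highly reactive donors from decomposition.

None of these risks justifies changing the default. Stir the acceptor (200 mg, about 0.32 mmol) and donor (about 0.39 mmol) with the sieves in dichloromethane under argon for roughly 30 minutes, then cool to −20 °C. Add NIS (about 1.2 equivalents relative to donor), and add TfOH last (about 0.1 to 0.2 equivalents), dropwise. Follow by TLC, warming as needed, and quench as usual with base and thiosulfate.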